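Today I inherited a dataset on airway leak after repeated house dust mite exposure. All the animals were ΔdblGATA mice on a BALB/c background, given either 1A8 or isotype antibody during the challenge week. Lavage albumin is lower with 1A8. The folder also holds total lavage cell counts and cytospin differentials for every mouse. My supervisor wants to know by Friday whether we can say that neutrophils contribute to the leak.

Dust mite plus 1A8 makes me pause, because allergic lungs are usually crowded with eosinophils. Those cells can express Ly6G and be lost together with neutrophils, so in wild-type mice I would have to count them and, if they fell, compare against an eosinophil-directed depletion.

These are ΔdblGATA mice, though, and they lack eosinophils. Both groups started without that population, so its removal cannot account for the difference in albumin. An anti-CCR3 group would have no eosinophils to deplete, and I can analyse this as an ordinary neutrophil experiment.

I will multiply each animal's total lavage count by its neutrophil fraction on the cytospin. Morphology suits the purpose because bound 1A8 cannot hide a cell from the microscope. Depletion is then 100 × (1 − mean count with 1A8 / mean count with isotype). After that I will estimate the albumin difference with a confidence interval, treating each mouse as one observation.

Provided both reductions are convincing, Friday's answer is that the data support a neutrophil contribution to airway leak in this strain.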